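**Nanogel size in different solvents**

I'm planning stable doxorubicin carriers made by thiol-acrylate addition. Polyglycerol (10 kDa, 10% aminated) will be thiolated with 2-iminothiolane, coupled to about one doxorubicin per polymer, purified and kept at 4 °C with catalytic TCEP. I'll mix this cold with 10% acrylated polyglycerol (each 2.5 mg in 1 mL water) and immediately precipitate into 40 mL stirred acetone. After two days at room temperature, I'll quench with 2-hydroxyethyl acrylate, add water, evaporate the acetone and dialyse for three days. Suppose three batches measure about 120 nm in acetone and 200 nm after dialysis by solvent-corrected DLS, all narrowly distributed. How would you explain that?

The obvious explanation is swelling. Acetone is a poor solvent for polyglycerol, so the particles form and crosslink in a collapsed state. In water, the network takes up solvent until its crosslinks resist further expansion. Going from 120 to 200 nm means a roughly 4.6-fold increase in hydrodynamic volume, which is reasonable for a hydrophilic gel. Aggregation would usually give broader, less reproducible distributions.

You might wonder whether the thiols oxidised during preparation, leaving a network held together by disulfides instead of thioethers. For that to happen, oxidation would have to consume most of the thiols before they could react with acrylate. Here the thiolated polymer is stored cold with some TCEP, then precipitated immediately after mixing with a comparable amount of acrylate groups. This packs the partners together at high local concentration for two days, conditions in which addition should outpace air oxidation. Catalytic TCEP cannot prevent every disulfide, but a minority would only add crosslinks to a thioether network. Either linkage would also survive dialysis against water and allow swelling, so disulfides would not change the explanation of these sizes.

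The swelling interpretation therefore holds. You have reproducibly formed crosslinked nanogels that are compact in acetone and expand in water, where uncrosslinked polymer would simply dissolve. The 200 nm value is their hydrated diameter and the relevant one for their use as aqueous carriers.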